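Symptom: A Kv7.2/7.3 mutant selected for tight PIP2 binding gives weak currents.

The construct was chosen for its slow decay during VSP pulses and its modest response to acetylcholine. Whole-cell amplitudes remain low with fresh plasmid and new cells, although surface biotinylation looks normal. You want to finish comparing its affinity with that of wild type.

Possible cause: The mutant may actually require more PIP2. Both selection assays can mistake slow lipid exchange for tight binding.

Action: Record mutant and wild type at +40 mV, with and without PIP5K, at fixed channel DNA amounts. Divide mean pA/pF with PIP5K by mean pA/pF without. A greater fold increase that erases the deficit supports lower apparent affinity, whatever the decay rate. Partial rescue leaves the question open. Log decay and recovery separately as kinetics. This pattern is sparsely documented, so verify it with an excised-patch diC8-PIP2 titration.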